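This guidance is for designing knockdown-and-rescue experiments on one subunit of an obligate protein complex. The usual rescue, adding back only a knockdown-resistant target, can fail and make a specific phenotype look off-target. In embryonic mouse cortex, silencing the ADAT3 subunit of the ADAT2/ADAT3 enzyme leaves about a fifth fewer neurons in the upper cortical plate. Resistant ADAT3 alone fails to correct this, whereas ADAT3 with ADAT2 restores normal positioning. The defect is on-target and comes from lost catalytic activity of the complex.

ADAT3 alone probably fails because too little ADAT2 is available to rebuild enough active enzyme. One possibility is that unpaired ADAT3 aggregates or is unstable in neurons. Another is that the knockdown also lowers endogenous ADAT2, which co-expression replaces.

To rescue Adat3 knockdown in these neurons, co-express resistant ADAT3 and active ADAT2. One way is to electroporate the knockdown construct and both subunits in utero at embryonic day 14.5, using neuronal promoters, and score positions four days later. Score before birth, as migration delays can resolve afterward. With ADAT2 present, a DCX-promoter ADAT3 plasmid rescues fully at 0.75 µg/µl but only partly at 0.5 µg/µl. Titrate your own construct with the partner present.

Alongside a non-targeting control, compare knockdown plus empty vector, target alone, partner alone and both subunits. Also express the partner and the pair without knockdown to detect overexpression effects. Test any variants within the working two-subunit rescue, at protein levels comparable to wild type.

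The need for co-expression is established for plasmid rescue of ADAT3 knockdown in embryonic mouse cortical neurons. Subunits of other complexes may assemble adequately with their endogenous partners, and the usual design is right wherever the target alone restores the control phenotype. For another subunit, complex or tissue, or for a knockout, include a co-expression group anyway when it costs only an extra plasmid.

Before a costly commitment in those settings, such as building an animal line, compare the same rescue groups in a tractable cell model. Score the phenotype and blot both subunits in total and soluble fractions to distinguish partner loss from target insolubility. If even the pair fails, check dose and expression, then try an independent knockdown.

By default, run the two-subunit rescue beside the single-subunit one, and do not call a phenotype off-target merely because the target alone fails to rescue it.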